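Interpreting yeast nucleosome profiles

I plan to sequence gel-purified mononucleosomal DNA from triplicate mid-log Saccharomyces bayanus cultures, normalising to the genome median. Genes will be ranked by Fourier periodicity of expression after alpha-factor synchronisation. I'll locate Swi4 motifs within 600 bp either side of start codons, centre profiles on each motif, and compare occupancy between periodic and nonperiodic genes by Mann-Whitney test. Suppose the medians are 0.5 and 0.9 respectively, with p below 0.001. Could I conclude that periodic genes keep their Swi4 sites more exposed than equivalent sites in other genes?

The conclusion depends on whether the two sets of sites are equivalent. A window extending 600 bp either side of a start codon spans very different chromatin. Yeast promoters usually have a nucleosome-depleted region roughly 100 to 300 bp upstream, whereas coding sequence is packed with nucleosomes. Functional Swi4 sites in periodic genes tend to lie upstream. The motif is short, however, and also arises by chance, so matches in nonperiodic genes will be scattered across the window, with perhaps half or more in coding sequence. Centring profiles on the motif discards this positional information, and normalising to the genome median does not restore it.

The effect could readily be large enough. As a rough illustration, suppose occupancy is 0.4 in depleted regions and 1.1 elsewhere, identically in both gene classes. A group with three quarters of its motifs in depleted regions will have a median near the low value, while a group with only a quarter there will have a median near the high one. Medians of 0.5 and 0.9 could thus arise with no difference between comparably placed sites. The small p value shows that the pooled distributions differ, and a positional bias would reproduce faithfully in all three cultures.

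The result would therefore show that Swi4 motifs near periodic genes are less occupied overall, but not that they are more exposed than equivalent sites elsewhere. Position probably explains a substantial part of the gap. The existing data can test this by restricting the analysis to upstream intergenic motifs, matching the groups for distance from the start codon or preferably the transcription start site, and using one value per gene. Position-matched stretches without the motif in both classes would then distinguish exposure of the site from generally open promoters. The gap will probably shrink, and only what survives matching would support the proposed conclusion.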